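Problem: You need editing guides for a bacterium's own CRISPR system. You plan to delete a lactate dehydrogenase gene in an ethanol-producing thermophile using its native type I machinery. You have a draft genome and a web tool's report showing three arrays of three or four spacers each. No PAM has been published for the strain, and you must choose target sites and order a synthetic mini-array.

What to check first: Both the sites and the construct depend on where the repeat really ends. With few intact copies, a finder may count some repeat bases as spacer. You would then order an incomplete repeat, lose natural targets to mismatch filtering, and read the PAM from the wrong place. Wider flanks cannot reveal a PAM lying inside the presumed target.

Remedy: Establish direction from transcript data or a well-studied related repeat. Line up the unique spacers from their starts, then from their ends, scoring each column by its most frequent base. Reassign any terminal stretch of several almost constant columns to the adjacent repeat, including the outermost copy. One constant base is insufficient. The restored internal repeats should match one another.

Next, find phage and plasmid targets outside CRISPR arrays, count mismatches over entire corrected spacers, and look for a motif immediately 5′ of targets from several independent spacers.

Before ordering: Confirm that motif by plasmid interference. Then choose sites beside it and build with the corrected repeat and spacer lengths.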